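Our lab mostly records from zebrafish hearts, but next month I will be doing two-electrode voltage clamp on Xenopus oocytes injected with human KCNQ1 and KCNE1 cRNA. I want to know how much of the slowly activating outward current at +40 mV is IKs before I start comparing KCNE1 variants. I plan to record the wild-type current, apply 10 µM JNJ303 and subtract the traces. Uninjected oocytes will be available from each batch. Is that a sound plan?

Yes, it is. JNJ303 misleads when it is used to assign a current in adult zebrafish ventricle. There, 10 µM prolongs the action potential even though it barely blocks expressed zebrafish Kv7.1/KCNE1, so the prolongation does not identify IKs. Your oocytes will express the human subunits, which JNJ303 blocks potently, and you will measure the current directly.

Hold each oocyte at −80 mV and step to +40 mV for several seconds, leaving enough time between pulses for the channels to close. Repeat until the amplitude is stable. Apply JNJ303 and keep pulsing until block levels off, then subtract the remaining current from the baseline trace. Divide that difference by the baseline current at the end of the pulse to get the drug-sensitive fraction.

Keep the solvent concentration constant, and run some oocytes in vehicle alone to track rundown. Put the uninjected oocytes through the same protocol to measure the endogenous background. With those ordinary controls, go ahead and report the JNJ303-sensitive current as expressed human IKs.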